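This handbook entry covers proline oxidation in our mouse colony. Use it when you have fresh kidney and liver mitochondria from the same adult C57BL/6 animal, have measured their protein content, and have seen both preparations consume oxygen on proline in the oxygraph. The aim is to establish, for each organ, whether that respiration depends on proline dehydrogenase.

A quick S-5-oxo test could wrongly score kidney as independent of the enzyme, since 10 mM inhibits liver respiration but essentially spares kidney.

1. Supply only 5 mM proline and 2 mM ADP, because additional fuels confound the signal.
2. Titrate tetrahydro-2-furoic acid (THFA) through 2, 5 and 10 mM, because it works in both organs.
3. Read a dose-dependent decline as enzyme involvement, since S-5-oxo resistance cannot exclude it.
4. Verify enzyme inhibition in permeabilized samples at matched doses, because this guidance rests on a single laboratory's observations.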